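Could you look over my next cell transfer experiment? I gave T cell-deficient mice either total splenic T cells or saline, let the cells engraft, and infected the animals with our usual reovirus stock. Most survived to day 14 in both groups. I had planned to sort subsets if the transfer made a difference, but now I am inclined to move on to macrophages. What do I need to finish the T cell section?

Matching survival can arise because T cells do little, or because their protective and damaging effects balance. Either subset alone may behave badly without its partner. Your saline group lacks both, just as a doubly depleted mouse does, so it cannot settle this.

1. Run four concurrent groups receiving saline, CD4 cells, CD8 cells or both, keeping each subset's dose constant. Verify engraftment and purity in the infected organ.
2. Size for the single-subset groups. Starting from two thirds surviving, allow about 25 each to detect a fall to one fifth, or 70–80 for two fifths.
3. Test each group against recipients of both by log-rank at 0.05/3. Compare saline with each single transfer too, with correction.
4. Record weights daily and extend follow-up to three weeks, then assay virus in survivors.
5. If one subset proves worse than none, repeat and score tissue injury. More damage without more virus suggests an immune cause.

Findings vary between models, and several show no such reversal, so check yours before turning to macrophages.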